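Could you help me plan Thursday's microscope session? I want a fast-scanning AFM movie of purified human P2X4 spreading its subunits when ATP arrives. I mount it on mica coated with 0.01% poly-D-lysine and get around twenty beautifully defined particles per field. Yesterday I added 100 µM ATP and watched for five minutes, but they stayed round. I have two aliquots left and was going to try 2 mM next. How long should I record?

Replace the surface before raising the dose. Polylysine appears to blunt P2X4, turning seconds into minutes, perhaps by pinning subunits or trapping ATP.

Soak bare, freshly cleaved mica in 1 M KCl for 30 minutes, rinse into calcium-free buffer, and adsorb your first aliquot. Record a baseline at two frames per second, then flash 200 µM caged ATP and concentrate on the following seconds. Let the receptors drift, and restore definition by aligning and averaging roughly ten at each time. The evidence for blaming polylysine is limited, so run your second aliquot on it with identical buffer and uncaging.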